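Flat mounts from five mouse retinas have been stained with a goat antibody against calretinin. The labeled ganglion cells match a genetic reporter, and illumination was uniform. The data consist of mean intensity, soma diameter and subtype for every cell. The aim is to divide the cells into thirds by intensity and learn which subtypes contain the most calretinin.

Start with what produces the signal. Assuming a linear response, background-subtracted intensity is A = g × a × C, where C is concentration, g is staining and imaging gain, and a is the accessible fraction of epitope. Matching a reporter does not show that a is constant. A subtype with twice the protein but a quarter of the accessibility would appear half as bright in every mouse. Neither ranking nor replication would restore the order.

To cancel the unknown C, measure the same cells with an antibody from another host against another epitope, giving B = h × b × C. Then A/B = (g/h) × (a/b). Dividing by field medians removes the gains:

d = log2(A/median A) − log2(B/median B) = log2(a/b) + a field constant.

Thus d should be level across subtypes and soma sizes if the antibodies agree. After controlling for competition and channel effects, a one-unit shift means twofold disagreement in detection.

Form thirds with each antibody separately. Keep subtype differences that share a direction and greatly exceed the disagreement across mice. Because C cancels, d cannot identify the correct antibody, which requires evidence such as endogenous tagging. Shared bias also cancels, and linearity remains an assumption.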